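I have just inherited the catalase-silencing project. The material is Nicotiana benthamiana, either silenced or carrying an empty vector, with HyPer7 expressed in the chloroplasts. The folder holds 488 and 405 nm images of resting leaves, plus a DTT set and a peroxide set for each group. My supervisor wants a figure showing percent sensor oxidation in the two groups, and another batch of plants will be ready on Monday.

My instinct is to scale each group between its own DTT and peroxide ratios. But silencing catalase may alter redox balance, and in altered leaves DTT can oxidise HyPer7, probably by triggering peroxide production. An inflated floor would make the silenced plants look too reduced. I know of no evidence for this particular background, so I need to test it.

On Monday I will compare 10 mM DTT with mock infiltration at three minutes in both groups, discarding DTT wherever F488/F405 fails to fall. I also need chloroplast-targeted ascorbate peroxidase (APX), checked against leaves without it. Whichever treatment alone reproducibly gives the lowest ratio supplies Rmin. Combining them could push the ratio back up.

For Rmax, I will read APX-free leaves three minutes after 10 mM peroxide and confirm saturation. My index is 100 × (R − Rmin)/(Rmax − Rmin).

If the silenced group has no valid floor, I will use control endpoints for both and say so, provided the maxima agree. Otherwise I will plot ratios relative to control mock. I will distrust any difference absent from the raw ratios.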